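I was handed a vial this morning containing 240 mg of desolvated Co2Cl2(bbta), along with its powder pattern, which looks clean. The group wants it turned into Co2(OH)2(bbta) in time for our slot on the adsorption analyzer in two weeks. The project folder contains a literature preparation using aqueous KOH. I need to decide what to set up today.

A rushed batch could give an uptake per gram that is too low, and I would blame the framework. KOH can leave significant Co(OH)2 in the product, probably because concentrated hydroxide pulls cobalt off the linker. Degassing would not stop that, and I could still see framework peaks and no chlorine.

What I need is dilute hydroxide that keeps being replaced. Aqueous ammonia at 1 M holds it near 4 mM. At 1 mL per mg, I will use 240 mL for 24 hours at room temperature, filter, and do that twice more with fresh solution to carry off the chloride. That comes to 720 mL.

Then I will allow three days in water, changed daily, or longer if it stays basic. After a methanol rinse and 12 hours under vacuum at 160 °C, the powder goes under nitrogen.

The case against KOH is thin and labs disagree, so I must check my own solid. I will look for Co(OH)2 by diffraction and request chlorine and CHN analyses, since diffraction misses amorphous material.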